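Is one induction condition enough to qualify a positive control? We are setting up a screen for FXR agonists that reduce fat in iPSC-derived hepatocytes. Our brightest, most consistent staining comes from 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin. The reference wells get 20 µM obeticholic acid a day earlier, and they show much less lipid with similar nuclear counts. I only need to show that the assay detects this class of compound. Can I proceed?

Yes, you can keep that condition. A cocktail this rich causes trouble when you use a chemical chaperone such as TUDCA to ask whether lipid depends on ER stress. High palmitate can erase the visible rescue, so that question requires several palmitate levels, each with its own fatty-acid-only wells.

Your reference is an FXR agonist, and you are screening for more of the same. Obeticholic acid remains effective in the full cocktail, and your own wells already show a clear response. You have no missing effect to explain, and you gain a wide assay window by keeping the strong induction.

Put carrier, cocktail plus vehicle, and cocktail plus obeticholic acid on every plate. Keep the 24-hour pretreatment, match the solvent and albumin across wells, and express lipid per cell. Confirm that the separation holds across independent cell batches, and continue counting nuclei so that toxic compounds do not pass as hits. Describe your hits as lowering lipid under these conditions, since the screen alone does not establish how they work.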